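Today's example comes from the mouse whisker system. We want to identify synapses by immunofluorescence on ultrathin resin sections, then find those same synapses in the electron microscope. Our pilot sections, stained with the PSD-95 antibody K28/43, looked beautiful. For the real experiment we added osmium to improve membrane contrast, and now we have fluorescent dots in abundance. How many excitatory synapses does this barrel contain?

Don't count yet. After osmium, K28/43 labels densely and nonspecifically. Whenever processing or tissue history changes, rescreen clones from the same immunization on that exact material, because one can fail almost completely while its siblings work. Here, titrate K28/38, K28/74, K28/86 and K28/91 on your osmicated sections. Choose one whose puncta persist through consecutive sections, sit beside synapsin and spare nuclei.

Remember this if you ever handle autopsy cortex, too. On limited evidence, K28/43 loses nearly all specific signal there, despite labeling surgical tissue, while K28/77, K28/74 and K28/37 keep working.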